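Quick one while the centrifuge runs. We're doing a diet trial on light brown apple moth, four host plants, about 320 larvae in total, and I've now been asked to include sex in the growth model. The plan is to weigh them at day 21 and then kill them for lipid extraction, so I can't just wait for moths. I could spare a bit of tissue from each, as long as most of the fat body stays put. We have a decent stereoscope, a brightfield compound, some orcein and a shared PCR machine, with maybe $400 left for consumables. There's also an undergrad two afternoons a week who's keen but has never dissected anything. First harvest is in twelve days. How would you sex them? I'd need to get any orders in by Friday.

I'd sex them by looking for testes at harvest, with orcein-stained Malpighian tubules for doubtful cases. It costs almost nothing and leaves the fat body with the carcass.

1. This week, practise on 20 to 30 spare larvae covering the instars you expect at day 21, including small ones, since poor hosts will slow development. Look for paired testes dorsally in about the fifth abdominal segment. They may show through the skin of older males, but failing to see them doesn't establish a female.

2. Open those larvae to confirm sex and try the stain alongside. Fix a piece of tubule for two minutes in 3:1 ethanol and acetic acid, stain for about five minutes in 2% lacto-acetic orcein, and view at 400x. A recurring dark body, even a small one, indicates a female. In some tortricids it is clear in young larvae but tiny or absent in the large nuclei of late instars. Yours may or may not do this, so check each instar blind against the gonads. Call a negative male only at stages where known females reliably show a body.

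3. At harvest, weigh and chill each larva and note its instar. Record obvious males, then slit the others on a small piece of foil and check the gonads, taking a tubule if unsure. Use minimal saline and put the foil into the extraction with the carcass. Give the obvious males the same cut so that handling losses aren't confounded with sex.

4. Freeze carcasses promptly and keep fixative away from them. Allow five to ten minutes each, or roughly 25 to 55 hours overall. Start the undergrad on weighing, labelling and staining while you dissect.

By Friday, order two pairs of fine forceps, slides, coverslips, tubes and any missing acids or ethanol, which should fit your budget. I'd skip PCR unless you already have a validated W marker for this species.

If too many reach day 21 together, or the gonads prove difficult, take a tubule from every larva into labelled tubes of fixative, refrigerate them and score over the following days, provided the stain passed your trial at that instar. Otherwise, check the gonads before freezing. Record unresolved larvae as unknown, because calling small ones female or large stain-negative ones male by default would bias your growth model.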